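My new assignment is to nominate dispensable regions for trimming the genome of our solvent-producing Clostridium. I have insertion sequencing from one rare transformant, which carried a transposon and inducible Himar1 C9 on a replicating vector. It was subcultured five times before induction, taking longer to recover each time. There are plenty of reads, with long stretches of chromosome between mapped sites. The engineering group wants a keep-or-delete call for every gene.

A quick table would label those empty stretches essential when they may never have been hit. I should count distinct chromosomal junctions first, since the impressive read total could be mostly vector.

The slowing subcultures make me suspect that background C9 activity was costing us donors and cells before induction. I cannot prove that from these reads, but deeper sequencing will not recover mutants that were never made.

For the rebuild, what counts is the most active transposase that remains stable throughout production. C9 would be my opening choice for a quick temperature-sensitive expansion. Here I will take E137K with wild-type Q131 and put it under joint promoter and riboswitch control. Success in Chlamydia does not guarantee success here, so I will run at least five selective subcultures against empty vector, including each transposon component alone. If only the complete construct declines, I will weaken the enzyme again.

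Then I will sequence before and after induction, compare separate transformants, and pool inductions until well-sequenced samples add few new sites. Only then will I nominate deletions.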